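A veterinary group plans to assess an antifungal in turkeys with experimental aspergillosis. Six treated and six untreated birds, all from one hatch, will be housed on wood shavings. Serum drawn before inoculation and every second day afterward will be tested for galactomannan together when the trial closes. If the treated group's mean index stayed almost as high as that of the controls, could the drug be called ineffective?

The inference depends on the signal having come from the experimental infection, yet the samples that could establish this stay unread until the subjects are spent. Where some individuals are high from the outset, their background can conceal improvement. In a small group, one or two of them can dominate the mean.

Rabbits show that this is possible with galactomannan, since some have persistently high serum values without being infected. The cause is unknown, and whether these turkeys behave similarly has to be checked. If they do, high starters in the treated group would narrow the apparent benefit, and a useful drug might be abandoned. The stored baselines would identify those birds, but could not restore their responses, because subtraction is unreliable near saturation. The supposed result would therefore not be enough by itself.

The group should assay the birds during acclimatization, which should show whether any are already high. An eligibility cutoff should be set beforehand, with the clinical index of 0.5 as a starting point to be checked in uninfected turkeys. Positive birds should be resampled, and replaced if they remain positive. A second test belongs within a day before inoculation, with results in hand before randomization. If positives appear, feed, bedding, fluids and any antibiotics are worth testing as possible sources. Samples taken after inoculation can be batched and blinded as planned.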